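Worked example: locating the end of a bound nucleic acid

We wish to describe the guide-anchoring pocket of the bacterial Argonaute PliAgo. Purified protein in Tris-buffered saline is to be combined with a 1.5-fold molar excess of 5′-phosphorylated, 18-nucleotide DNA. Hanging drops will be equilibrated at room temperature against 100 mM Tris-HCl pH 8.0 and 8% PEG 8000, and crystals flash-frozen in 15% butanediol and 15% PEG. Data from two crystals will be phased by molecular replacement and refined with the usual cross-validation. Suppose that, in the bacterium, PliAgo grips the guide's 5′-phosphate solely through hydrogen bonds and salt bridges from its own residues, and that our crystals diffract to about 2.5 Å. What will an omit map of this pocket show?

If this structure misled me despite good refinement statistics, where would the error have entered? I would look first at the drop, which contains no added magnesium. Many Argonautes bind the guide's 5′-phosphate through a divalent metal, and cross-validation cannot reveal a ligand that was missing from the crystal. But that error requires a native metal site. Here the protein's own residues do all the gripping in the bacterium, so omitting magnesium removes nothing from this interaction.

Could the pocket instead be empty or occupied by something else? The guide is phosphorylated and in excess, and neither the buffer nor the precipitant supplies competing phosphate or sulfate. At likely crystallisation concentrations of tens of micromolar, I expect high occupancy. Distant nucleotides may be disordered, but the anchored end should be among the best ordered.

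I therefore expect the omit map to show strong positive density for the 5′-phosphate, continuous with the first nucleotide, in the MID-domain pocket. Polar and basic protein groups should lie roughly 2.6 to 3.3 Å from its oxygens, with no bridging metal peak. At 2.5 Å, the hydrogen bonds will be inferred from geometry, and the metal-free arrangement will reflect how PliAgo really holds its guide.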